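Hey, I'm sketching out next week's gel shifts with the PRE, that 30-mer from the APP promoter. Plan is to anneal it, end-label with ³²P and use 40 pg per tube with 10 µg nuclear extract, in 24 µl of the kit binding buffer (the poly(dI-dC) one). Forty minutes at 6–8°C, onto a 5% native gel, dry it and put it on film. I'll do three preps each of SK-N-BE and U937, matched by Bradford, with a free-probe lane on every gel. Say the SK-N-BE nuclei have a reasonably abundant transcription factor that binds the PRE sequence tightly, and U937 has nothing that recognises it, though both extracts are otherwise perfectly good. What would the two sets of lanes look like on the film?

All three SK-N-BE lanes should show a clear shifted band at the same height, with less free probe at the bottom. The U937 lanes should look much like the free-probe lane, with nothing at that position.

You've only about 2 fmol of probe against 10 µg of protein, so could general DNA-binding proteins shift it in both extracts? That's what the poly(dI-dC) handles. At a typical microgram or so per tube, it outweighs your probe roughly 25,000-fold and soaks them up. Any leftover sticking should give only faint bands or haze, and wouldn't hide the difference. A tight, abundant factor will bind well within forty minutes and survive the run.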